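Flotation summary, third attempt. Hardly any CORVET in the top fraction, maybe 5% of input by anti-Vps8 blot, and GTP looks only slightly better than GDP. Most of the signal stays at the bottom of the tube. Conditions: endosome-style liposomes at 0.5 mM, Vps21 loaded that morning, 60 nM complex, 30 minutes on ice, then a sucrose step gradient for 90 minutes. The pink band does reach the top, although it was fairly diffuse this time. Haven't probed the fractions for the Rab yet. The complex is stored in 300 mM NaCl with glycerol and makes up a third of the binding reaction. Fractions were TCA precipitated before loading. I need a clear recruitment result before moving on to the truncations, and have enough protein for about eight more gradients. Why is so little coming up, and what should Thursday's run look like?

My first suspect is the binding conditions. The complex brings in 100 mM NaCl plus glycerol, so if the rest of the reaction is at 150 mM, you're binding at 200 mM, on ice. That is hard on a weak interaction, and whatever binds can fall off during the spin. Next is too little active Vps21 on the liposomes, which would also explain the small GTP/GDP difference. Third is the membrane, since CORVET needs about 10 mol% PI3P and loose lipid packing to tether efficiently. Recruitment may not need as much, but an endosome-style mix with only a few percent PI3P or rich in palmitoyl-oleoyl lipids may bind poorly.

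Before Thursday, blot your existing fractions for Vps21. If it's mostly at the bottom, fix the anchoring before using more CORVET. If it floated, check exchange with mant-nucleotide, loading with EDTA and excess GTP and then adding excess magnesium. Also spin a little complex in reaction buffer to see whether it pellets by itself, as aggregates would stay at the bottom too.

On Thursday I'd use four gradients: your current liposomes with Vps21-GTP, and a looser, PI3P-rich mix with GTP, GDP and no Rab. For that mix, use dilinoleoyl PC, PE, PS and PA at 37.6, 18, 4.4 and 2 mol%, plus 18% soy PI, 10% long-chain PI3P, 8% ergosterol, 1% diacylglycerol and 1% rhodamine-PE. Keep the full background, since plain PC/PE is a poor membrane for CORVET tethering even with high PI3P. Keep 60 nM complex and 0.5 mM lipid, with roughly 0.5 to 1 µM Vps21. Adjust the other components to give about 120 mM final salt, and bind for 20 minutes at room temperature. Keep the same salt and 1 to 2 mM magnesium in every sucrose layer.

The diffuse band may be costing you recovery, so layer carefully, brake gently and collect all the pink material. Normalise to rhodamine fluorescence, and load directly if the blot allows, since TCA recovery from dilute fractions is erratic. Run 5, 10 and 25% input alongside, and probe for both proteins.

A reproducible threefold or greater GTP preference is enough to move on. If Vps21 floats and CORVET still doesn't, save the remaining protein for liposome pelleting, which gives it less time to dissociate.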